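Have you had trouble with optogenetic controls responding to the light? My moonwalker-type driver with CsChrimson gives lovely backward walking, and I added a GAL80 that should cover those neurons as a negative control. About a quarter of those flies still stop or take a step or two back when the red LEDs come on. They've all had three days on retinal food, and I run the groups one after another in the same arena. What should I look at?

Backward steps most likely mean the GAL80 is leaving a little CsChrimson, and very little is enough. GAL80 works by binding GAL4, so strongly driven neurons can escape even where its promoter is active, especially with one copy. Stopping alone could be startle, because flies can see bright red LEDs.

Run retinal-fed flies carrying CsChrimson without the driver, alternating groups in the arena, and score stops and reversals separately. If they respond like your GAL80 flies, it's the light or leak from the UAS line. If only the GAL80 flies reverse, suppression is incomplete, which you can confirm by staining for the CsChrimson tag beside siblings without GAL80, checking axons as well as cell bodies.

For either problem, lower the intensity to the minimum that gives reliable backward walking. Dim background lighting also reduces startle. If reversals persist, add a second GAL80 copy and stain again, or use an empty driver crossed to CsChrimson as your main negative control.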